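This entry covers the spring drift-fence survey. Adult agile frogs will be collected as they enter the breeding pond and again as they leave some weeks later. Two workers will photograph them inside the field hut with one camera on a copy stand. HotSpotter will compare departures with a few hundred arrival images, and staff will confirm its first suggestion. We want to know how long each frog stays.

Most people would start by holding the frog on the dry baseboard. Even with careful shading, that leaves the correct arrival image below first place roughly 5–20% of the time, and each such miss loses a length of stay. Letting the frog swim in a dish loses about one in five. Holding it underwater brings the correct image to the top almost every time.

1. Put a plain tray of shallow, clean water under the camera. A plain surface offers the software no competing pattern.
2. Rinse the frog. This is a convenient way to clear soil from its markings.
3. Have one worker take it by the ankles, back upwards, with fingers clear of the pattern so that nothing is hidden.
4. Submerge it briefly and gently draw the hind legs back. Use the same position on every occasion, because this keeps leg markings comparable between arrival and departure.
5. Have the second worker take the picture promptly, to keep handling short. One workable arrangement is to screen off direct light and shoot square to the back with no flash.
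6. Prepare all images alike for comparison. For example, adjust exposure for skin tone, turn the heads the same way and select the whole body and legs.
7. Check how far down the suggestions staff need to look. Query recaptures verified by eye against a database of realistic size containing one true match for each. The false rejection rate at rank k, as a percentage, is 100 × true matches ranked worse than k / true pairs queried. Work it out for k = 1, 10 and 20, and inspect more candidates if the first alone misses too many.

Keep both workers on the station for arrivals and departures, and photograph every frog held underwater.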